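To predict how many gene-edited cells a culture will retain, biologists follow it over several passages. An early count can flatter. With the delivery chemical polyethylenimine, successfully edited cells probably receive the most toxic dose, and their neighbours then outbreed them.

Yeast offers a companion case. When an editing plasmid, a small DNA circle, contains the GAL1 control sequence twice, the largest colonies tend to be failures. The repeats probably recombine and remove the taxing equipment. In each example, the least encumbered cells leave the most descendants.

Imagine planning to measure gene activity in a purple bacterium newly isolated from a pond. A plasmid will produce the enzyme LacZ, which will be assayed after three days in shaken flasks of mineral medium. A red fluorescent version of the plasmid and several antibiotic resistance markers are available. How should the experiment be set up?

Once again, encumbered cells must compete before anyone measures them. The plasmid is the encumbrance, and bacteria that lose it resemble the thriving yeast, making an active gene look quiet. Those yeast keep their drug-selection marker, however, whereas these bacteria would not, so an effective antibiotic should remove them.

Effectiveness needs testing. In the purple bacterium Rhodopseudomonas palustris CGA009, kanamycin maintains a red reporter on the pBBR1 plasmid. Substitute the LacZ gene, or the RSF1010 replication system, and less than one plasmid per chromosome remains, perhaps because killing is slow. Gentamicin is the default for that strain, but only a candidate for the pond isolate.

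Choose the drug that stops unmodified cells fastest and leaves no survivors after ten days on drug-free plates. Then use quantitative PCR on the actual LacZ strain to confirm that plasmids outnumber chromosomes.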